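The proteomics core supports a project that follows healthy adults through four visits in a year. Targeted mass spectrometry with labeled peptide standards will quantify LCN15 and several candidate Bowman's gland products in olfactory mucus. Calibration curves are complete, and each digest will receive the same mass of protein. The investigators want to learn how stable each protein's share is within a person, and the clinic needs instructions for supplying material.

Most people would first ask for an endoscopically placed cleft sponge, since it looks selective and supplies ample protein for digestion. However, a fixed-mass digest depends on the target's share of that protein. A small head-down lavage gives around ten times the LCN15 share, probably because pooled saline reaches scattered olfactory patches while a sponge takes up largely respiratory mucus. A more sensitive instrument cannot correct that mixture.

1. **Have the participant kneel face down, forehead resting on the floor.** Gravity can then carry fluid toward the cleft. Reserve sponges for people who cannot manage this, and analyze their results separately.
2. **Deliver 1 mL of saline at 37°C into one nostril, and maintain the pose for one minute.** This allows pooling. Seated or high-volume washes cannot be assumed to sample the same surface.
3. **Collect the runoff in a tube when they stand.** Freeze it at once in liquid nitrogen and transfer it to −80°C to preserve the proteins.
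4. **Take respiratory mucus with a ten-minute nostril sponge.** This shows the background level of each target.
5. **Assay total protein and digest equal masses.** Lavage may be ten to twenty times more dilute than sponge fluid, so concentrate it if necessary and check recovery.
6. **Report each target per microgram of protein.** This removes differences in saline dilution between visits. Record age, which matters when comparing people.
7. **Divide normalized LCN15 in the lavage by normalized LCN15 in the respiratory specimen.** Look for enrichment in the tens. If a visit scores low, ask about posture before inferring a biological change.
8. **Before scheduled visits begin, pilot lavage and a cleft sponge in opposite nostrils.** The advantage rests on sparse antibody-based evidence for one protein and may not extend to the candidates. Choose for each by enrichment over respiratory mucus, whatever the protein yield.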